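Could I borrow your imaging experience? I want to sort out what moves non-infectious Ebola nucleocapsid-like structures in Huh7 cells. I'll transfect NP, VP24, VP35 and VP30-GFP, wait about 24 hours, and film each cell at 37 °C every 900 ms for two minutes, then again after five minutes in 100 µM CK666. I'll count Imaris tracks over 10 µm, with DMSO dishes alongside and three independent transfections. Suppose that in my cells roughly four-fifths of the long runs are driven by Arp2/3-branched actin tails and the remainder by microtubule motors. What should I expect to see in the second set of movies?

Let's ride along with one particle. During the first movie, new actin branches keep forming behind it and pushing it forward. CK666 then enters the cell and holds Arp2/3 in its inactive state. Existing branches remain briefly, but their filaments are capped within seconds and the tail turns over in tens of seconds to a minute or so. At 100 µM, five minutes is enough for our particle to lose its propulsion. It still carries VP30-GFP, so we see it jiggling in place. A neighbour on a microtubule motor carries on.

Could the whole actin cytoskeleton be failing around it? Lamellipodia will retreat and the cortex will change somewhat, but CK666 does not depolymerise actin generally, and stress fibres and microtubules should largely persist. To stop the motor-driven runs too, we would need substantial cell retraction or collapse, which is unlikely within seven minutes.

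Our cell has also received about 130 exposures before the second movie begins. Bleaching or light damage could shorten tracks, but should be minor with modest illumination, and the DMSO dishes experience the same sequence. We should add the drug in warm medium and leave it on during imaging, since inhibition is reversible.

We should therefore see tracks over 10 µm fall by roughly 80%, to about a fifth of each cell's starting count, or slightly more if inhibition is incomplete. Fifty long runs would become about ten. Particle numbers should stay similar, with most former runners moving only locally and the remaining long runs being mainly microtubule-driven. DMSO cells should stay near their starting counts.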